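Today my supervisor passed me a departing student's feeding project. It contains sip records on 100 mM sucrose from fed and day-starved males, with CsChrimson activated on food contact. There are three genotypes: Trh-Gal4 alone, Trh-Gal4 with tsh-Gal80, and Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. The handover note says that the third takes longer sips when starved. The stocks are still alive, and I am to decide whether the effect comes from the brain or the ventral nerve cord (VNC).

These records arise from light exciting every cell that has both lost Gal80 and switched on Trh-Gal4. Most such cells are in the VNC, but a few can lie in the brain's lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL ones appear to be sugar-responsive neurons, though only by position. With sucrose as the food, I cannot dismiss them.

My first job is therefore dissection. I will stain several males of the third genotype for serotonin and the effector's tag, and count cells in both clusters.

Could the tsh-Gal80 flies settle it instead? They cannot, since the two genotypes may share brain cells. Even if their sips get shorter, a small brain subset might act opposite to the full set.

If the stains confirm those cells, I will write that activating the combined VNC, SEL and PLP population lengthened sips in starved males. To narrow it down, I will propose selective SEL activation, or a repeat with brain expression removed and checked by imaging. Only persistence in that repeat would justify naming the VNC.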